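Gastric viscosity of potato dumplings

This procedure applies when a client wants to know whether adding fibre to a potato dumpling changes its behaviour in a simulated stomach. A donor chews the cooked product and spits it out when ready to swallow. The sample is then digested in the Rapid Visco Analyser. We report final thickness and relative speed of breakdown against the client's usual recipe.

1. Mount three vertical plastic baffles (1 × 1 × 50 mm) on the cup wall, 120° apart, and leave the standard paddle intact. The roughly 1 mm gap breaks up a sticky bolus that would otherwise travel around unmixed.
2. Make a trial run in warm acid, because these settings are untested for dumplings. Look for loose strips, jamming or a lump on the paddle.
3. Discard three initial mouthfuls to stabilise chewing, then measure bolus dry matter.
4. Weigh out bolus containing 3.1 g of solids, add water to 25% solids, and dilute 1:1 with gastric fluid, including pepsin and acid for pH 3. This equalises concentration.
5. Record every second for 120 minutes at 120 rpm and 37 °C. Randomise triplicates to guard against drift.
6. Report the final baseline as comparative, since baffles affect calibration.
7. Preserve the spikes and note when they end. They probably reflect trapped fragments and give a qualitative record of breakdown.
8. Neutralise with bicarbonate and wet-sieve that day, because a quiet trace cannot prove disintegration.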